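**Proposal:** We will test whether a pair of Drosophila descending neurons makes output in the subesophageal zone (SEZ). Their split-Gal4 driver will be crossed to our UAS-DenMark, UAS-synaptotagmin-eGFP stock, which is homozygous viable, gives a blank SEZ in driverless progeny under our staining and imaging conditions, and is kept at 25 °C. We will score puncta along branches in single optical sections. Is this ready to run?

**Review:** False overlap in projections is the common objection, but you are scoring single sections. Less obviously, the design depends on a switch staying off, and residual activity can pass for a real result. Retinal responses that survive an apparently complete drug block, for example, get attributed to the wrong pathway.

This reporter can similarly mislead by staining the SEZ green with unrelated drivers, probably through expression without Gal4. That would show in driverless progeny, however, and yours are blank under the very conditions you will use. The concern therefore does not apply. Run the experiment as written, and read green puncta on the branches as presynaptic labeling in the usual way.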